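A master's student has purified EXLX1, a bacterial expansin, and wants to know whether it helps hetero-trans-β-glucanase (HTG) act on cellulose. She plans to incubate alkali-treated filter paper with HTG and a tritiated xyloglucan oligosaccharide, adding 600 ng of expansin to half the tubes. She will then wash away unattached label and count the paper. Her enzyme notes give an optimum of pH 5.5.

Most people would start at pH 5.5, where HTG works fastest. To see why that fails, write the counts in terms of background B, unaided grafting A and a stimulation factor S:

Buffer counts = B + A(pH)

Expansin counts = B + A(pH) × S(pH)

Inactive-HTG blanks supply B. Subtracting it and dividing cancels A:

R = (expansin counts − B) / (buffer counts − B) = S(pH)

The enzyme's optimum maximises A, but her question concerns S. Nothing in the algebra predicts S, so it must be measured. Expect it to be near 1 at pH 5.5, moderate at 6–6.8 and highest at 4.5. She should run triplicates at all four values and choose the largest reproducible R whose counts stand well above B.

The cancellation also assumes equally available HTG in both tubes. Any added protein might break that assumption by preventing HTG from sticking to cellulose. She should therefore include 0.33 mg/ml bovine serum albumin throughout and confirm that stimulation survives more. The pH pattern is unexplained and thinly documented, so her own scan decides.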